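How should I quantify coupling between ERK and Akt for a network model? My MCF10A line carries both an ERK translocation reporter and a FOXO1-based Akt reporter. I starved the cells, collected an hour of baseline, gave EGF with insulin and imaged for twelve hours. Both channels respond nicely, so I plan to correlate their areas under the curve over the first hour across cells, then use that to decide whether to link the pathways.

That correlation could put a link in your model that does not belong to Akt. In this setup the ERK reporter can be specific from the outset, but the FOXO1 reporter takes about an hour. Its early movement probably includes other stimulated kinases, whose identities are unconfirmed. If their activity varies with ERK, you will see apparent coupling that survives baseline subtraction.

First run stimulated wells pretreated with vehicle, MK2206 or ipatasertib, plus unstimulated wells. Expect the inhibited FOXO1 traces to rise briefly and then stay suppressed. For each drug, plot the median change in cytoplasmic-to-nuclear ratio divided by the vehicle change, and keep only times after both curves settle around zero. Until you have those controls, start at 90 minutes.

Next, correlate per-cell, baseline-subtracted medians for both reporters over the same late window. Stop traces about 75 minutes before mitotic drops, and shift later if FOXO1 values bunch at a ceiling. Correlation alone will not establish a causal link, and any first-hour Akt term needs independent data, such as Akt phosphorylation.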